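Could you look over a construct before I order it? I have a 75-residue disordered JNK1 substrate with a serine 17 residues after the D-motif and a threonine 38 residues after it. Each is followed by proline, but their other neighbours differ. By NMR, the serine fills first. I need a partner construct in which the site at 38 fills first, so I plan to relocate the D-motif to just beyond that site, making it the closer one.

Leave the motif where it is, give both sites the same flanks, and put threonine at 17 and serine at 38. Make the opposite arrangement with those flanks as your reference.

Your proposed move would put both sites upstream of the motif, where JNK1 works very slowly and may never finish. Adjusting downstream spacing would disappoint too, since distance matters little between about 13 and 43 residues. Your serine probably leads because serine reacts faster than threonine. Neighbouring residues can override that preference, which is why you should match them and retain the prolines.

Assign peaks with single alanine mutants, then fit each site to p(t) = 1 − exp(−kt). Confirm that both approach completion, with no lag and little rate change when the other site is removed. Calculate r = k_fast/k_slow for both constructs. Expect substantial overlap if r is near 2.

If the order persists, exchange the wider surrounding segments along with the acceptors. Findings differ between labs and come mostly from one scaffold, so verify reversal in this pair before ordering more.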